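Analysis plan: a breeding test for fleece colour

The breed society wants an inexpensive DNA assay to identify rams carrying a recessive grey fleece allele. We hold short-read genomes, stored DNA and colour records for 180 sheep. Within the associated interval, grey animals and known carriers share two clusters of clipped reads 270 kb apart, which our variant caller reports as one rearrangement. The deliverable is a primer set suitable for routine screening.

Primer design will wait until the variant has been physically located. Reads from sequence absent from the reference can collect on a short repeat at an unaltered site, giving a crisp, carrier-specific cluster. An assay built on the caller's output could therefore target a junction that no sheep has.

1. We will catalogue every cluster in the interval, with mate and supplementary positions, and record each only as a candidate.

2. We will search the aligned and clipped segments against the genome. Shared repeats, short alignments and unmatched tails will be flagged.

3. Every candidate, flagged or not, will undergo long-range PCR and long-read sequencing in grey sheep and noncarriers. This step has first call on the budget. Primers will sit in cleanly aligned flanks, and extension times will allow for many extra kilobases. We will use homozygotes because a short allele can outcompete a long one. Sites where grey sheep match the reference will be considered probably intact.

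4. We will build a consensus of the variant allele, polish it with short reads and insert it where its flanks belong, refining the joins until carrier reads cross without clipping.

5. We will remap all animals and revisit every candidate. Acceptance requires that all the original clusters disappear and that noncarriers show a deletion over any added sequence. Remaining clusters will prompt a search for misassembly or a second variant.

6. We will genotype from depth and junction reads, checking for alleles of intermediate length, and fit genotype as a covariate to see whether it absorbs the association. A causal claim would need functional work.

7. We will examine goat and wild sheep assemblies before naming the event, since the reference itself may carry a deletion.

Screening primers will then be designed across the verified junctions, with a separate short product for each allele, and checked against the sequence-based genotypes.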